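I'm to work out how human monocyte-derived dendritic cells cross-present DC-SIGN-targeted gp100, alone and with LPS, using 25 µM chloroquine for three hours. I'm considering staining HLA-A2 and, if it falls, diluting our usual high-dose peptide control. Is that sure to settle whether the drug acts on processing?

My T cell signal arises from processing and surface HLA-A2 together. Chloroquine can lower HLA-A2 while high-dose peptide looks normal, so without staining I'd miss that. The evidence is thin, and the loss may not matter.

So no, dilution is only a first attempt. I'll stain against matched vehicle and, if HLA-A2 falls, try subsaturating peptide matched to the antigen response. If that holds, I'll favor processing and confirm independently. Otherwise, I'll report only drug sensitivity. Since LPS can make DC-SIGN-targeted presentation proteasome-dependent, I'll run both states and include epoxomicin.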